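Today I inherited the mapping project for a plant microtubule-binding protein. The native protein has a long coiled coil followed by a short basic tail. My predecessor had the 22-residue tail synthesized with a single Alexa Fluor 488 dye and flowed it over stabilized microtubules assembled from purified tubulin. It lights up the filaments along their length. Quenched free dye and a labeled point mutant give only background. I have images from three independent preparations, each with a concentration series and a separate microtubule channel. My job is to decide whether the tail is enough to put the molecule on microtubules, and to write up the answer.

My first question is whether anything in this assay could be doing the missing coiled coil's job. That can happen with fluorescent protein fusions. Even mCherry, which is described as monomeric, appears to self-associate weakly in bacteria and may hold two poor binders together well enough for them to localize. Tag-only and point-mutant controls would look perfect in that case. It takes a strictly monomeric GFP, compared with dimerizing mutants of the same GFP, to expose the dependence.

Here the label is one small, water-soluble dye on a synthetic peptide. There is no fluorescent protein and no other fused domain to provide a pairing surface. I have no reason to build a GFP series, and I can analyze these images in the usual way.

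First, I will check the synthesis records for purity and labeling, so that I know I am comparing equal amounts of tail and mutant.

Second, I will trace filaments in the microtubule channel. Choosing them in the peptide channel would favor the brightest ones.

Third, I will measure mean dye intensity along each trace and subtract the adjacent background, using only unsaturated images taken with matching settings. The free-dye samples will tell me how much signal comes from bleed-through or from the dye itself.

Fourth, I will plot corrected intensity against concentration for the tail, the mutant and the dye, treating each of the three preparations as one replicate.

Finally, provided the measurements bear out the images, I will write that the tail is sufficient to bind microtubules in vitro over the stated concentrations, and that binding depends on the mutated residue.

That wording makes no claim about whether the peptide associates with itself on the filament, or whether it regulates microtubules as the whole protein does. For the question I was given, the data in hand are the right data.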